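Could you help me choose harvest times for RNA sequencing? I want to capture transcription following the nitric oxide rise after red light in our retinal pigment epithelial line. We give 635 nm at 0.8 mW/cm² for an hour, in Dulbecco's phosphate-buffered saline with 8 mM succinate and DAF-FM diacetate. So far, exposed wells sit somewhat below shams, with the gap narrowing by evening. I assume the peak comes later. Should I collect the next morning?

Hold off on harvesting, because with succinate there may be no rise to wait for. With that fuel, light can depress the signal for hours. With pyruvate, expect an increase of around 15%, and with no fuel, expect none. An overnight harvest could have you sequencing the aftermath of a decrease.

First, leave the light unchanged and plate three conditions together: 8 mM sodium pyruvate, your succinate and no substrate. Use 5 µM dye at 37°C, with foil-covered shams for each. The evidence behind my prediction is narrow, so trust this plate over it.

Read immediately, then every 15 minutes for several hours. Plot raw fluorescence and 100 × (exposed − sham)/sham separately by buffer. With pyruvate, look for an initial rise, a quick dip and a rebound around 90 minutes. Since the dye accumulates signal, locate production peaks from slopes. Verify the signal using a nitric oxide scavenger and illuminated dye without cells.

Then schedule harvests after the peaks you actually find, exposing the sequencing cultures and their shams in the same pyruvate buffer. Timings cannot be assumed to transfer between fuels.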